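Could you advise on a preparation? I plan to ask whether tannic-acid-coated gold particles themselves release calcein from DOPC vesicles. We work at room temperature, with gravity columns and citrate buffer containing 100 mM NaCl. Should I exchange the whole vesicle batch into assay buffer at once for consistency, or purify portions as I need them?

Exchanging everything commits you to one concentrated background, and an ingredient in such excess can tip a process without appearing to participate. With some engineered light-harvesting proteins, ordinary salt blocks calcium-free assembly for unknown reasons, while the wild-type control looks fine.

Your NaCl could similarly escape notice. Citrate-stabilised gold makes these vesicles leak in saline, yet binds with negligible leakage in low salt. For your coating this is only a suspicion, but you might overstate what the particles do unassisted.

Purify portions, and put one into buffered sucrose, because a flat saline blank cannot exclude damage requiring both salt and particles. Match both media to the measured internal osmolarity, hold pH and particle-to-lipid ratio fixed, and run separate blanks. Release in both would show that added salt is unnecessary, while release only in saline should be reported as salt-dependent.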